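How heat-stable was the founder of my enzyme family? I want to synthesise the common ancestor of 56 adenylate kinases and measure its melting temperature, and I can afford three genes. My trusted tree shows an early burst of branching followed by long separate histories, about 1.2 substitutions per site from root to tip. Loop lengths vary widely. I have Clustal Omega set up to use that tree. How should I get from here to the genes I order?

Your melting temperature will describe whatever sequence you reconstruct, including any loop residues the alignment invented, so settle the alignment first.

Your current setup is risky for this particular node. With divergent, indel-rich families like yours, handing Clustal Omega or PAGAN the right tree can improve shallower ancestors yet damage the root. Reconstruction also seems to suffer more when homologous residues are spread over separate columns than when unrelated ones are merged, probably because surplus columns become surplus residues.

1. Align with MAFFT L-INS-i (`--localpair --maxiterate 1000`), the better bet for a root. Use E-INS-i (`--genafpair --maxiterate 1000`) if there are several alignable domains.
2. Align again with PRANK, which is helped by receiving your tree.
3. Without trimming, infer marginal ancestors on your trusted tree, treating indels by likelihood.
4. Investigate any candidate much longer than the living enzymes, then order both roots.

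If their melting temperatures differ substantially, your conclusion depends on the alignment. The aligner ranking comes from simulations only, so check it by simulating on your tree before spending the money.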